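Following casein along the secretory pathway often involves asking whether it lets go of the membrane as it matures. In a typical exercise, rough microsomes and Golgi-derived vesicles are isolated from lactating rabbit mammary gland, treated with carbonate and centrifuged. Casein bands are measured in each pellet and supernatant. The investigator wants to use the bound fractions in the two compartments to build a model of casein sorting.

Such a model requires that both compartments be properly emptied. Carbonate at pH 11.2 can leave luminal casein in the pellet, so an apparent sorting step may merely reflect a difference in extraction. Adding saponin, DTT and 1 M KCl does not cure this, and neither does flotation, because some residue travels with the membranes.

Obtain the model's inputs under conditions that dissociate casein micelles. Treat 100 µg of organelle protein for 30 minutes at 4°C in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin, with protease inhibitors. Centrifuge for one hour at 110,000 g, wash and recentrifuge. After correcting for loading, calculate the bound fraction as the pellet signal divided by the sum of the pellet, supernatant and wash signals.

In rat, expect up to about a fifth of αs1-casein to remain and β-casein to be essentially cleared. The improvement over carbonate is known only qualitatively and in that species. Before fitting rabbit values, verify that each compartment keeps its membrane marker and loses its soluble one, using calnexin and protein disulfide isomerase for microsomes.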